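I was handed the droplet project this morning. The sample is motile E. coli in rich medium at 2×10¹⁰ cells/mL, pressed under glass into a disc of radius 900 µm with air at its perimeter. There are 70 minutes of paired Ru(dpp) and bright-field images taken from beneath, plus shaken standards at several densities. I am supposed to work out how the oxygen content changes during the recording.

First I need to know how far oxygen gets. With rich-medium uptake near 3×10⁵ molecules per cell per second, L = √(D·c_sat/(k·n)) comes to about 220 µm, well short of the radius. The central cells should therefore stall and carpet the glass. I would be looking through that carpet and counting lost light as oxygen.

Could the density standards rescue those pixels? Not reliably, because their cells are suspended. Transmitted light cannot tell me the cells' depth either.

So I will draw the dense core on the bright-field images, redrawing it for every frame as it grows or shrinks. I will check immotility at high power in a fresh droplet. The core gets reported as anoxic by inference.

Only the motile shell gets converted and summed. After background subtraction and radial averaging, I will use c/c_sat = (F₀/F − 1)/(F₀ − 1), provided quenching is linear, with F = I/I_air and F₀ its anoxic value. If the profile misses zero at my outline, I must recheck both outline and calibration.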